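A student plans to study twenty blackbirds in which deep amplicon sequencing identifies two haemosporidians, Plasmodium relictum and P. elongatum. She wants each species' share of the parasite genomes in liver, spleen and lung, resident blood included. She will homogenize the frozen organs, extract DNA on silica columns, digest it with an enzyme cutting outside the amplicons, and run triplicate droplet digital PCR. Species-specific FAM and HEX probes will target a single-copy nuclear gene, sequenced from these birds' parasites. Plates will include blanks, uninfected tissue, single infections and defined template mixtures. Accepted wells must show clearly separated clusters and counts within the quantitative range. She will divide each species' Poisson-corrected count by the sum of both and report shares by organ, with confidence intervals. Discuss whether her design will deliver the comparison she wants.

I start with a parasite inside an organ at collection. It might be a blood stage with one nucleus or a tissue meront with dozens, so the two would contribute very different amounts of DNA. That would distort a count of infected cells, but she wants shares of genomes, which a single-copy nuclear gene measures. Parasites in trapped blood also belong in her total by definition. Between the bird's death and freezing, gametocytes could begin activating as the blood cools, but I would not expect much extra DNA replication inside an intact, acidifying organ.

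Once the tissue is homogenized, both species' genomes meet the same lysis buffer and silica. They are similarly rich in A and T, so I see little reason for one to be recovered preferentially. They are also surrounded by abundant host DNA, especially because avian red cells are nucleated. That could hinder droplet formation, but digestion reduces viscosity while leaving the amplicons intact. Differences in overall yield between liver, spleen and lung cancel when each share is calculated within one extract.

Inside a droplet, a target could meet a mismatched probe or compete with the other species' template. Sequencing the gene from these birds' parasites addresses mismatches, the single infections reveal cross-reaction, and the defined mixtures reveal unequal detection. Uninfected tissue tests for host signal. Modest efficiency differences matter little in an endpoint count with separated clusters, and Poisson correction handles droplets holding several copies. A scarce species might yield too few positives, but her quantitative range requirement guards against reporting an unsupported share.

I am fairly confident that the design will deliver the comparison she wants. The remaining risk of species-specific bias looks small, and her calculation matches her stated quantity, each species' share of parasite genomes in each organ with its blood included. I would go ahead as planned.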